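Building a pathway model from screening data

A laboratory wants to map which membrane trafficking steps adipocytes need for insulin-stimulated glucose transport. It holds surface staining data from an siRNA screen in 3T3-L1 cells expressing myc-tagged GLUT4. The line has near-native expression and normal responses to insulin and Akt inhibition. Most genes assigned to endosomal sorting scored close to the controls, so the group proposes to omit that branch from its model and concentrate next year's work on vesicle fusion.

Data like these arise when an antibody detects a tag on an introduced transporter, which stands in for the cell's own GLUT4. That substitute can behave normally in routine checks yet largely miss knockdown effects on the native protein. Omitting a branch relies entirely on negative results, so the reporter must be qualified first.

1. Transfect differentiated reporter and parental cells in parallel with siRNAs against about ten regulators, including Rab10, Stx16, Stx6, Vps45 and Trarg1. Confirm comparable depletion. Do not depend on Akt1/2 or Tbc1d4, whose knockdowns can behave unexpectedly.
2. Apply 0, 0.5–1 and 100 nM insulin for 20 minutes in bicarbonate-buffered medium.
3. Stain parental cells with the extracellular GLUT4 antibody LM048, live, cold and without glucose, and then fix them. Expect roughly a fivefold insulin response, and verify that GLUT4 knockdown lowers staining.
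4. Stain surface myc in reporter cells and surface transferrin receptor in both lines. Measure total GLUT4 separately, since a surface/total ratio can hide protein loss.
5. For every line, cargo and dose, calculate response = knockdown signal / non-targeting signal. Across the panel, fit reporter-line response = intercept + slope × parental response.
6. Accept the reporter if the slope approaches one and replicate noise explains the scatter. If GLUT4 gives a flat slope while transferrin receptor gives one near unity, suspect the reporter. If both are flat, examine transfection and noise.

Rescaling cannot rescue a screen whose responses barely correlate with the native ones. Retest the key sorting genes on endogenous GLUT4 in parental cells before removing their branch, and mark it as unresolved meanwhile.

The evidence for this failure comes from one construct in one cell model, and its cause is unsettled. The panel shows whether a particular line shares it.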